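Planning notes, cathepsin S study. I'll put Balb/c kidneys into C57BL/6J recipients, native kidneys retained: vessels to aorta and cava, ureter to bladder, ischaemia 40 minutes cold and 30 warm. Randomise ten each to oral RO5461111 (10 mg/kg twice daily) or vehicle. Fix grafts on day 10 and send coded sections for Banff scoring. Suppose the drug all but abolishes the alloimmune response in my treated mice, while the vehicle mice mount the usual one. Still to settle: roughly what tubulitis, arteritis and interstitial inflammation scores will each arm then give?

Your two arms share the surgery and ischaemia, but Banff grades are absolute thresholds, so shared injury doesn't simply subtract out. The question is how much a graft would score with almost no alloimmune response. Forty minutes cold and thirty warm is a fairly ordinary insult for this operation, and by day 10 it should leave some regenerating tubules and patchy mononuclear infiltrate. To reach i2, that infiltrate would have to involve more than a quarter of the unscarred cortex, while t2 needs at least five mononuclear cells in a tubular cross-section. Ischaemia alone is unlikely to do either, and it rarely produces intimal arteritis.

Retaining the native kidneys means that a mouse can look well with an obstructed or infarcted graft. Such grafts could be inflamed regardless of treatment, but they should be occasional and recognisable from hydronephrosis, necrosis or neutrophils. Set your exclusion criteria beforehand. The native kidneys also keep rejecting animals alive, which helps avoid losing the worst vehicle grafts before scoring.

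Finally, Balb/c kidneys can survive long term in C57BL/6 recipients, which might suggest a weak control response. However, survival doesn't imply clean histology, and this fully mismatched combination normally shows substantial cellular rejection at day 10. Arteritis will be the least consistent lesion because it is focal and mouse sections contain few arteries.

As rough estimates, expect the vehicle arm to score t2–3, i2–3 and typically v1, ranging from v0 to v2. Given the near-complete suppression you are supposing, expect the treated arm to score t0–1, i0–1 and v0, much like an isograft. The arms should separate clearly, most reliably on tubulitis and interstitial inflammation, and an occasional t1 or i1 in treated mice would be compatible with surgical injury and wouldn't indicate drug failure.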